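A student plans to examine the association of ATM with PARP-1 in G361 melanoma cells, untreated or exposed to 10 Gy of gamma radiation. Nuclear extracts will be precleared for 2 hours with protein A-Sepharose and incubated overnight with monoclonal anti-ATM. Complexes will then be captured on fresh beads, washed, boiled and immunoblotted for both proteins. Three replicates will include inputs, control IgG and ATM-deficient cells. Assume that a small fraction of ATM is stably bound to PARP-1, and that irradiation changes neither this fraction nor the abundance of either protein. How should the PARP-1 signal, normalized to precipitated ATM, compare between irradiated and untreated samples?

Consider what a PARP-1 molecule goes through. Within seconds of irradiation it binds strand breaks and modifies itself with poly(ADP-ribose), which could smear its band and make it look less abundant. However, that polymer turns over within minutes, and nuclear isolation washes away most of the NAD needed to renew it. After preclearing and an overnight incubation, little should remain unless its breakdown is deliberately inhibited. The inputs would show any substantial persistent shift. The same long wait would lose fleeting interactions, but the complex you specify is stable.

Both proteins could also meet on DNA fragments in the extract and precipitate together, which neither control IgG nor ATM-deficient cells would expose. To change the comparison, though, bridging must be both substantial and greater after irradiation. A dose of 10 Gy produces roughly 400 double-strand breaks per cell, whereas fragments small enough to remain in a cleared extract arise mainly from handling and nucleases, which act on both samples. Bridging is therefore more likely to add a shared background than to create a radiation response. A parallel precipitation with Benzonase or ethidium bromide would test its contribution.

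The student should expect about the same PARP-1 signal per precipitated ATM in both conditions, giving an irradiated-to-untreated ratio near 1. The band should be weak relative to input and at background in the IgG and ATM-deficient controls. That result would indicate a constitutive association, without establishing direct contact between the proteins.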